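A laser track across a nucleus can stay almost unmarked by a weakly expressed fluorescent splicing factor, yet light up after an hour's inhibition of splicing. The damaged DNA is probably able to bind the factor all along, but splicing keeps most molecules occupied.

Similarly, a cystine transporter added to cells by engineering tends to deliver less uptake than its abundance promises, probably because resident transporters already use the partner protein needed to reach the surface. In each case, something functional seems to lose out to another user of the same resource.

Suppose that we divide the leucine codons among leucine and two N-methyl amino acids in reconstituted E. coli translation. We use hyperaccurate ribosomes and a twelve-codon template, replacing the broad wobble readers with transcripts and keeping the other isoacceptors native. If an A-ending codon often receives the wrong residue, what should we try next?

The transcript, like the laser track or the added transporter, may be sound but outcompeted. Native tRNAs, probably strengthened by modifications, can occupy its codon, making its amino acid look unusable. Hyperaccuracy excludes G:A at the third position but leaves C:A open. Unlike splicing, these competitors must keep working, so they need to be matched instead of silenced.

Rebuild the set entirely from transcripts, which splits more cleanly than the hybrid, and retain the ribosomes. Establish each codon's dominant reader with leucine isotopologues at 5 µM per tRNA. Because the N-methyl residues may upset the balance again, retest with them at 10–15 µM, raising any tRNA that loses its codon toward 30 µM.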